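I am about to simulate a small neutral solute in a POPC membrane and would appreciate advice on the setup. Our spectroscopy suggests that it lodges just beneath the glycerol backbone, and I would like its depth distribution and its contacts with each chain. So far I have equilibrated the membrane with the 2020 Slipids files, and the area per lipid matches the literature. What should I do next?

Test the bare membrane against one built with the original Slipids, which is the better starting point at that depth. The update keeps the right area and improves glycerol order, yet roughly quadruples sn-1 order error and erases the ester offset. Under matching settings, score each chain's C–H order against NMR, flagging gaps above 0.02 between paired hydrogens at sn-1 C2 and C3. Then subtract the sn-1 ester's mean distance from the midplane from that of sn-2. Structural reasoning says the result should be positive beyond block-averaged error. Use the version that passes, and confirm chain-specific contacts with both.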